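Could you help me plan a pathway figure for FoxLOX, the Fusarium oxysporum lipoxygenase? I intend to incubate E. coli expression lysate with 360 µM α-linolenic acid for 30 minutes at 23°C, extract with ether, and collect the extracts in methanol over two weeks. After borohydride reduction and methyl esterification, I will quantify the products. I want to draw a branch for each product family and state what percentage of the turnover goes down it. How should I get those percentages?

First establish which products deserve a branch. With methanol handling, this incubation gives extracts containing two isomers of 9-methoxy-16-hydroxy-10,12,14-octadecatrienoic acid in equal amounts. Giving every peak an enzymatic arrow would probably put solvent chemistry into your pathway.

1. Before you start collecting, split a fresh ether extract three ways. Run one share immediately by LC/MS, with a methanol-free workup and eluent. That means omitting the methanolic borohydride step.

2. Put the other shares in methanol and in dry acetonitrile at a common temperature. Examine each after a few minutes and after several days for m/z 323, the calculated negative ion of the free acids.

3. If the pair develops in methanol alone, abandon the two-week methanol storage. Try prompt analysis first. Dry acetonitrile at −80°C is the other candidate, though its ability to preserve the extract is unproven. If the pair shows within minutes, remove methanol from the reduction and esterification as well.

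4. Separate the reduced methyl esters on silica. Use 0.7% isopropanol in hexane for 0–20 minutes at 210 nm, then 5% for 20–40 minutes at 270 nm. Any methoxy pair precedes the mainly erythro 15,16-diol, and the two 9,16-diols follow, absorbing at 260, 270 and 280 nm.

5. Identify the peaks by GC/MS of their trimethylsilyl ethers, before and after hydrogenation.

6. Convert signals to molar amounts, since raw areas at different wavelengths are not comparable. Each percentage is 100 times the amount in that family divided by the total product.

The pair may come from methanol opening a 15,16-epoxytriene that persists through extraction, so draw that intermediate only as a proposal. Give it no lifetime based on your 30 minutes, because enzyme is present right up to extraction. Base the percentages on promptly analyzed material, and show the methoxy compounds to one side as probable solvent artifacts.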